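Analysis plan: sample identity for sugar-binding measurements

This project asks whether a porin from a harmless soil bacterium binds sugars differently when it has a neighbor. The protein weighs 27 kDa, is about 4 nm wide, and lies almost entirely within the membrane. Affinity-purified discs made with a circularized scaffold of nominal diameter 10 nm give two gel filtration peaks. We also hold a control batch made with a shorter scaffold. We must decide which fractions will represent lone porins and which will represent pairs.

Working assignment. We will treat the later peak as the candidate pair sample. Ranking occupancy by early elution could invert our binding comparison, because a second porin substitutes for lipid within a ring of fixed length and can make the disc more compact.

Geometric basis. Allowing 2 nm for the scaffold gives a bilayer 8 nm across. Two porins take up that whole width, so we anticipate oval discs depleted of lipid.

Lipid budget. We will use N = 2(A − nP)/a for n porins, taking the enclosed area A as 50.3 nm², the footprint P with its pore as 12.6 nm², and the area per lipid a as 0.6 nm². This predicts about 126 lipids around a lone porin and 84 around a pair. The loss, close to 30 kDa, cancels the added protein, and an oval outline would enclose still less lipid. No external domain compensates for it. Total mass will consequently not be accepted as proof of occupancy.

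Deciding measurement. Each peak will be pooled on its own, omitting the overlap, and porins will be counted in cryo-EM class averages. Gels calibrated with known amounts of both proteins will provide a second estimate, n = 2 × (moles of porin/moles of scaffold). Binding data will receive copy-number labels only after these checks.

Control batch. A shared elution volume will not be read as shared occupancy, since pairs in the larger belt can travel with lone porins in the smaller one. We will also image the control for actual diameter, lipid density and protein conformation, as tight discs can shrink and may distort their contents.

Uncertainty. Late elution of pairs has little precedent, and its mechanism is inferred from structure and geometry. If our discs prove roomier than expected, or the early peak contains aggregates, the ordinary order may apply. The image counts will override the working assignment.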